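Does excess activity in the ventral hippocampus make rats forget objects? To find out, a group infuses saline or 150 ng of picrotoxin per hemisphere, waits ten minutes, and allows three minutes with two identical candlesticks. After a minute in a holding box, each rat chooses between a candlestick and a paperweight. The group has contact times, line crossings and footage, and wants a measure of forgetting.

Start from what forgetting would produce. A forgotten candlestick seems new, so familiar time F rises and (N − F)/(N + F) falls. However, the index also falls when novel time N drops, which may reflect altered salience. Hence, test the treatment-by-object interaction, then each object separately.

Next, place the drug on the timeline, which matters most. This supposedly subconvulsive dose can provoke seizure-related signs in most rats within 5–30 minutes, spanning both phases, and can shorten sampling. Neither avoiding stressors nor using 100 ng ensures protection. A low index could thus arise without faster forgetting.

It follows that the footage must be scored for wet dog shakes, twitching, wild running, clonic movements and collapse. Findings elsewhere are mixed, making this local check essential. Compare sample times and crossings too, since reaching thirty seconds of sampling does not erase a treatment difference. Infer memory loss only cautiously, where the deficit survives without signs or reduced sampling.

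Finally, overactivity can disturb connected regions, so testing necessity requires counterbalanced muscimol. Silencing the dorsal hippocampus can impair recognition after just one minute.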